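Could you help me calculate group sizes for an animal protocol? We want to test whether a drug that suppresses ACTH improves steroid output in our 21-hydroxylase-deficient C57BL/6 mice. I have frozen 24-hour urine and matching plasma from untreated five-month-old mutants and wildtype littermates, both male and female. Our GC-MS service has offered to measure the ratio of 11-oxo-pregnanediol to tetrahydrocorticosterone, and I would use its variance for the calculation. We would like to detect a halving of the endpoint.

A precursor-to-product ratio is the standard clinical choice, but yours would be undefined in males, whose tetrahydrocorticosterone is undetectable regardless of genotype. Keep that compound as supporting evidence in females. Your numerator is also unproven, because mice add more hydroxyls than human metabolism predicts.

Base the calculation on tetrahydroprogesterone bearing three further hydroxyls, provisionally at 6, 11 and 16, which marks mutants of either sex.

1. Request full scans of methyloxime-trimethylsilyl derivatives, and compare genotypes within sex, including unlisted peaks.
2. Find the mutant-enriched candidate using the calculated ions at m/z 683, 652 and 562. Distinguish it from its isomer tetrahydrocortisol by retention index and complete spectrum.
3. Quantify with ions you actually observe. Without a standard, call the assignment tentative and the values semiquantitative.
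4. For each sex, calculate s, the standard deviation of natural-log mutant values. For 80% power at two-sided 5% significance, start with 16s²/(ln 2)² animals per group, then refine with a t-based calculation.

Nobody should assume yet that this marker follows treatment, so power the experiment for plasma progesterone too.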